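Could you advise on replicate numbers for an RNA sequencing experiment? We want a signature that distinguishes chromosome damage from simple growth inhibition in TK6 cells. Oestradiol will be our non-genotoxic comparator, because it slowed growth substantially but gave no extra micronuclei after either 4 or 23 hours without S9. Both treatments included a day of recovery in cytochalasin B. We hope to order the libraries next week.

Test oestradiol with a 48-hour exposure before ordering anything. Use closely spaced concentrations up to about 75 µM, aiming for half the control population doublings. Wash, add 4.5 µg/mL cytochalasin B, and harvest 23 hours later. Repeat your shorter treatments alongside, each with matched controls.

One-day exposures can miss oestradiol's micronuclei despite toxicity and recovery, so your signature could end up subtracting the damage signal you want. The evidence is limited, which makes your own check worthwhile. If only the longest treatment is positive, you still need another comparator.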